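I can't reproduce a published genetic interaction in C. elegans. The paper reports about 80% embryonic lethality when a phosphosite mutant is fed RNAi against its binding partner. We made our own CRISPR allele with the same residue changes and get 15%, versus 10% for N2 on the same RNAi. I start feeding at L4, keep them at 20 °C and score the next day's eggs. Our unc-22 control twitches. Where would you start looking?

I'd start with knockdown strength. Eggs laid the day after L4 feeding begins can still carry plenty of maternal protein, and unc-22 twitching only shows that RNAi works in muscle. Score separate collections at 0 to 24, 24 to 48 and 48 to 72 hours, and feed a parallel set from L1. Match the paper's temperature too, since 25 °C often exposes weak alleles. If its N2 lethality was well above your 10%, weak knockdown is especially likely.

Sequence the RNAi clone, use fresh cultures on fresh plates with 1 mM IPTG and carbenicillin, and add pos-1 as a germline control. Include empty vector for both strains, use about ten mothers per condition, and count unhatched eggs 24 hours after removing them. Check depletion by western or qPCR, and inject dsRNA if feeding stays weak.

The next suspect is that the alleles aren't equivalent. Check whether theirs was a tagged, shortened or transgenic version rescuing a null, because any of these can be mildly compromised and make the substitution look much worse. A background mutation, including one that enhances RNAi, could do the same.

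The quickest discriminator is to request their mutant, its matched control and their clone, and run them beside yours. If both mutants reach 80%, it was the protocol. If only theirs does, outcross it and test a second independent CRISPR line of your own.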